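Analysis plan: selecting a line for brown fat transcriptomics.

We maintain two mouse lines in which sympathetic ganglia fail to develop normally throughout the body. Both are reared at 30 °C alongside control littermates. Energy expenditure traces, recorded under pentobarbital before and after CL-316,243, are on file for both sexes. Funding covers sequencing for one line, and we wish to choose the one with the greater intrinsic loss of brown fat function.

The archived traces will not determine the choice. Anesthesia can greatly blunt the response of sympathetically impaired mice whose fat is normal, probably by restricting cardiopulmonary oxygen delivery. Ranking on those traces could commit us to sequencing healthy tissue. Because support for this effect comes from one model, each line will be reassessed directly.

1. Conscious mice will acclimate individually in metabolic cages at 33 °C for 90 minutes.
2. Each will receive saline to characterize handling, followed by subcutaneous CL at 1 mg/kg after a uniform settling interval set from pilot traces.
3. Induced energy expenditure (EE) will be the mean at approximately 40–180 minutes, excluding injection spikes, minus settled baseline.
4. For each line, we will fit `induced EE ~ genotype * sex + body mass`, contrast genotypes within sex, and review activity.
5. Remaining deficits will be tested by respirometry of collagenase-digested brown fat, together with depot mass, UCP1 and respiratory chain proteins.

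A line will qualify only if tissue measurements corroborate its awake deficit. If neither qualifies, sequencing will be deferred.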